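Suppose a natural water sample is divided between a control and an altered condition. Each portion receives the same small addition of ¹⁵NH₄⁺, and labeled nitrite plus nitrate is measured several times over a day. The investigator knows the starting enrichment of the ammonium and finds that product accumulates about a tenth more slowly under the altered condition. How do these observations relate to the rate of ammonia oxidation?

Ammonium's ¹⁵N fraction, F, is known only at time zero, although the community keeps releasing unlabeled ammonium.

At oxidation rate R, labeled product P grows as dP/dt = RF(t). Integrating gives ΔP = R × mean F × Δt. Dividing by initial F therefore returns R × mean F/initial F. A tenth less average labeling looks exactly like a tenth less oxidation. Replication preserves that bias, and integration leaves little visible curvature.

One solution is to measure F repeatedly and use R = ΔP/(mean F × Δt).

Another is to label nitrite in parallel, chemically matched bottles under each condition, measuring both isotopes in nitrite and nitrate about four times. If nitrite has mean ¹⁵N fraction f and is oxidized at rate N, then:

Δ[¹⁵NO₃⁻]/Δt = fN.

Δ[¹⁴NO₂⁻]/Δt = R − (1 − f)N.

Solve the first for N and the second for R. Neither contains F. This requires measurable nitrite turnover and no other nitrite sources or sinks, so check label recovery in nitrate.

Infer inhibition only if the decrease persists by one of these routes.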